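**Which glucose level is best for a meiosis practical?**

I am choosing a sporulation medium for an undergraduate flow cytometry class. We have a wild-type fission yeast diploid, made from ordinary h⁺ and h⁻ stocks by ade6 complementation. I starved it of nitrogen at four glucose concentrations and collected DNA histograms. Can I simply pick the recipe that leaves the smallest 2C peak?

**Best answer:** Histograms from such diploids pool meiotic cells with cells that mate or express just one mating type. The maters swell the upper peaks and the single-type cells should linger at 2C, so your winning recipe might merely favor mating.

Compare media using a diploid from mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch mating type. Have natMX linked to one allele and hphMX to the other, and select on both antibiotics. Switching is only the suspected culprit, so look under the microscope for spores forming without conjugation.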